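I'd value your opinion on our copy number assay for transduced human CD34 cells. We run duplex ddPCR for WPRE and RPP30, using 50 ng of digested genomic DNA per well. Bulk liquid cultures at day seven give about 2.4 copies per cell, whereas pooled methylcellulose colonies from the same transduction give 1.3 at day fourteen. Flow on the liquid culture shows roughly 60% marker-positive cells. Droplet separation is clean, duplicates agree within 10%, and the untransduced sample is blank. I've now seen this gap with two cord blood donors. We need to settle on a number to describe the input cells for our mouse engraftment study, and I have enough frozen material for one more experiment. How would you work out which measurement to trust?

I'd provisionally use 1.3, reported as copies per cell in day fourteen pooled colonies. Your assay sounds fine, but the comparison changes both time and cell population.

The likeliest explanation is unintegrated DNA at day seven, because WPRE also detects vector episomes and carried-over plasmid, which dilute with division. Next is a real difference between colony-forming progenitors and the cells that dominate liquid culture. Less likely is selection against high-copy cells. Flow can't decide this: 60% positive predicts about 0.9 copies under Poisson assumptions, but CD34 cells transduce unevenly enough to give either result.

Before thawing anything, test your leftover DNA for plasmid backbone and, assuming this is a lentivirus, 2-LTR circles. An excess at day seven supports unintegrated DNA, although a negative result misses linear and 1-LTR forms. If plasmid is abundant, treat future vector preps with Benzonase.

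Then do one transduction under the exact transplant conditions and split it between liquid culture and methylcellulose. Sample the liquid for ddPCR and flow on days seven, fourteen and, if still healthy, twenty-one. At day fourteen, pool whole plates and pick 40 to 50 individual colonies from another, recording lineage. If cells allow, add a small arm with 1 µM raltegravir from transduction onward. Persistent WPRE there points to unintegrated DNA, but don't subtract it, because the drug increases circles.

If the liquid value falls toward 1.3 while marking holds steady, use the plateau. If it stays near 2.4 and the raltegravir arm is blank, both numbers are real and you should report both, with the colonies describing progenitors. If marking and copy number fall together, suspect early transient expression or transgene toxicity, in which case late values could understate the input. The individual colonies give you the fraction transduced and copies per transduced progenitor, even if the time course is ambiguous.

Neither culture measures repopulating stem cells, so also run the assay on human CD45 cells from the engrafted marrow, where values are often lower.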